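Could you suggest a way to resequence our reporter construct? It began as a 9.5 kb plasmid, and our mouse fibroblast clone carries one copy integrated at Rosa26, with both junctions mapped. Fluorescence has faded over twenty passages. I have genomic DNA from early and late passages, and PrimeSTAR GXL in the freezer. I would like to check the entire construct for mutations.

The single integrated copy decides the design, because your construct is now a linear stretch of chromosome with known DNA on either side.

Had it remained a free circle, any primers would have had to sit within it, masking the bases beneath them. I would then have suggested an inward-facing pair spanning about 130 bp. With GXL, that yields the whole circle, including internal copies of both primer sites, alongside the short amplicon. On your template it would give only the short amplicon.

Use ordinary long-range PCR. Place one primer in unique mouse sequence a few hundred bases outside each junction, pointing toward the construct. Amplify both passages under the manufacturer's conditions for that length. Gel-purify the band of about 10 kb, since any unmodified allele will give a much smaller product. Sequence it and compare both passages with your map.

Both primers lie outside the construct, so they conceal none of it. If the sequence is unchanged, look next at silencing.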